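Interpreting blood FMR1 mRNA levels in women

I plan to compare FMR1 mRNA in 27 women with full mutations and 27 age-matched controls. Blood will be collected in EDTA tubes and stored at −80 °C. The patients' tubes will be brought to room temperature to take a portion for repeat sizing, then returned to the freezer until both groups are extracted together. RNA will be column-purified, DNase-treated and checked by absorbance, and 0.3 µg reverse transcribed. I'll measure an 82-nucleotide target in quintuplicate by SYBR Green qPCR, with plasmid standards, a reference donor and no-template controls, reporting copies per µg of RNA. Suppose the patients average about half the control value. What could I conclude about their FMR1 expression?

A value near half is biologically plausible. A full mutation is usually methylated and silenced, and with random X inactivation about half of a woman's blood cells have the normal allele on the active X.

However, the patients' samples get an extra thaw. If this were purified RNA, one more cycle would be unlikely to matter for an 82-nucleotide target. Here it happens in whole EDTA blood, which contains no RNA stabiliser. Freezing ruptures cells, and on warming their RNA is exposed to abundant RNases, many of which EDTA does not inhibit. Both groups suffer this at extraction, but only the patients' blood has an additional spell at room temperature and a refreeze. That could readily cost half or more of the amplifiable transcript, and it pushes in exactly the direction you expect from the biology.

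The planned checks would not separate these explanations. Absorbance counts fragmented RNA as well as intact RNA, so loading 0.3 µg does not equalise usable template. A short amplicon tolerates moderate damage but not extensive fragmentation. Plasmid standards, the reference donor and replicate wells check the assay without revealing what each patient's sample has lost.

The simplest remedy is to remove the portion for repeat sizing before freezing, and ideally to collect blood for RNA into PAXgene or Tempus tubes for both groups. If the blood is already frozen, thaw every tube once, taking the DNA portion as the rest goes straight into denaturing lysis reagent. Check RNA integrity and normalise to several stable transcripts with similar amplicon lengths.

As planned, you could conclude only that the patients' samples contained about half as much amplifiable FMR1 RNA per µg. You could not tell how much of that reflects lower expression, because genotype is completely confounded with the extra thaw.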